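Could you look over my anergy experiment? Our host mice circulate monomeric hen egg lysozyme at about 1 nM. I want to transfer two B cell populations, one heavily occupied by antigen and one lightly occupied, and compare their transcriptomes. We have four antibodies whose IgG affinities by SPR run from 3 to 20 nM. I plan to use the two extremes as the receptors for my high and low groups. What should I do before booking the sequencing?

Your high and low labels could be backwards, which would invert every conclusion about gene expression. Soluble affinity can misorder membrane receptors, even when they are equally abundant and the antigen is a monomer. Assign the groups from binding measured on cells.

First, express all four as membrane immunoglobulin in B cells, alongside an irrelevant receptor. Use a Fab stain to select the same narrow expression window throughout.

Next, titrate singly biotinylated lysozyme from below 1 nM to saturation. Confirm with unlabeled lysozyme and a noncompeting antibody, keeping washes brief and identical. Calculate occupancy as (signal − background)/(saturated signal − background).

Then load labeled lysozyme, add excess unlabeled protein, and fit the decline to background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

Take the pair best separated in occupancy at 1 nM, with supporting half-lives, whatever SPR says. About a week after a pilot transfer, stain for captured lysozyme before committing to sequencing. Nobody knows how often rankings flip, so your original pair may survive these checks.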